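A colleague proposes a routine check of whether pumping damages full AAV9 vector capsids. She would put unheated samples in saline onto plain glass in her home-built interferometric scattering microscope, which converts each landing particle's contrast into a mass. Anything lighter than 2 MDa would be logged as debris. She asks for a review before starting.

This tally could condemn a harmless pump. In mass photometry, unheated full rAAV8 in phosphate-buffered saline on bare glass produces broad counts in that range without any fragments detectable by ultracentrifugation. Whether her vector and microscope share the effect needs checking.

She should display negative masses, which represent particles leaving the glass, and look for a low-mass spread mirrored around zero that follows capsid departures. Any distinct positive peak needs a nuclease digest beside an enzyme-free control to identify DNA. Approve the debris label only for material that ultracentrifugation also detects.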